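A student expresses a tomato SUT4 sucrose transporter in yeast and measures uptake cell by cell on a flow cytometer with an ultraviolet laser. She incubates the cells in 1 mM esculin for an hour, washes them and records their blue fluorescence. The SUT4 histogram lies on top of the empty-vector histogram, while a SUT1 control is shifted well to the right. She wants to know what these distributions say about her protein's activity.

Consider what makes a cell fluoresce. At esculin concentration S, its brightness is approximately

F = B(S) + c × Vmax × S/(Km + S).

Here B(S) is autofluorescence plus nonspecific dye, and c combines incubation time and detector response. Subtracting the empty vector removes the average background but leaves its variation. Transport is detectable only when the second term exceeds that variation.

With Km near 1 mM, a carrier runs at half its maximum in 1 mM substrate. SUT4 proteins have lower affinity. For an illustrative Km of 8 mM, the fraction is 1/9, and if Vmax is also small, a working protein can vanish entirely into background. The SUT1 control cannot exclude this, because its constants are different.

The term the student can readily change is S. At 8 mM, the fraction becomes 8/16, a 4.5-fold gain. However, B can grow too, and sucrose Km only roughly predicts esculin affinity. The procedure follows from these facts.

1. Prepare 1, 2, 4 and 8 mM esculin, fully dissolved, in 25 mM phosphate at pH 5. Avoid high calcium, which inhibits uptake.
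2. Shake SUT4 and empty-vector cells in 200 µL of each solution for 60 minutes at 30 °C.
3. Pellet at 1,300 × g for five minutes and wash twice with 200 µL of buffer.
4. Compare median single-cell fluorescence at fixed settings. Choose a concentration that separates the strains across independent cultures, then optimize pH.
5. Repeat with 20 mM sucrose, and separately with glucose and sorbitol. Specific uptake should fall most with sucrose, although this small excess will compete only partly.

The 8 mM, pH 5 condition rests on limited work with potato SUT4, and results vary between labs, so her own series must decide. More dye is unlikely to help a protein that misses the plasma membrane or rejects esculin. If the histograms still coincide, she should test radiolabelled sucrose before calling it inactive.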